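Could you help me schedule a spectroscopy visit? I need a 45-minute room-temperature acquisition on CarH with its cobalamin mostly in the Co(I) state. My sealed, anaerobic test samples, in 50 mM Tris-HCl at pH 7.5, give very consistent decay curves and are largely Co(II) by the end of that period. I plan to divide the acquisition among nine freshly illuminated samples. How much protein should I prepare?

Your curves arise from CarH and its buffer together, and Tris gives faster anaerobic conversion to Co(II) than phosphate does. Budgeting from them could waste protein. First, exchange thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. Follow 388 nm beside a Tris control, matching pH, ionic strength, temperature, degassing and illumination. The gain has to be measured, so fit A(t) = A∞ + ΔA·exp(−kt). If that fits, each phosphate sample retains a fraction f of its Co(I) for −ln(f)/k. Divide 45 minutes by that window and round up to get your sample count.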